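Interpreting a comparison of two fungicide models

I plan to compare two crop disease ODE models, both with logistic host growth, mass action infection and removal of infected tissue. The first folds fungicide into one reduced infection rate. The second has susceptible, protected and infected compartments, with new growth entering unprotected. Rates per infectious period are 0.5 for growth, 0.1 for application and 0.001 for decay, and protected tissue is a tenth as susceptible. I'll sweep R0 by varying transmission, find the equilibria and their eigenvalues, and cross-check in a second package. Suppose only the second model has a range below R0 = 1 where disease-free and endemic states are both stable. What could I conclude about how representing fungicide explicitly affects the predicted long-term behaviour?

Let's ask what differs between the models besides the representation of fungicide. Growth, infection and removal have the same form, so our main worry is whether R0 means the same thing in both. In the second model, the disease-free crop is about 99% protected, since application is 100 times faster than decay. Average susceptibility is therefore about 0.11. If we calculate each R0 at its own disease-free state, both measure invasion of a treated crop. A scaling mismatch would only shift the axis anyway, and could not create two stable states.

Could the bistability be numerical? Eigenvalues and a second package make that unlikely, and we can see a mechanism. Disease removes tissue, regrowth enters unprotected, and much of it is infected before being sprayed. Average susceptibility rises with disease, which one fixed infection rate cannot capture.

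So we can conclude that representing protection explicitly changes the long-term behaviour qualitatively at these parameters, with the pattern of a backward bifurcation. R0 below 1 prevents invasion by small introductions but may not clear an established epidemic. Guaranteeing eradication requires pushing R0 below the lower end of the bistable range. This is a result about these models, and the range may shrink or vanish with faster decay or weaker protection.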